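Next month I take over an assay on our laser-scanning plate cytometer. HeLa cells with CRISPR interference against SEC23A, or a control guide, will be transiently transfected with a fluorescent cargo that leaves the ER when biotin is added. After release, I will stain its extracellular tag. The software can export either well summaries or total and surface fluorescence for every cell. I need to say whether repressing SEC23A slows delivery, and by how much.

Transient transfection gives each cell a different cargo load, typically with many modest expressers and a few very bright ones. A well summary blends them, so the majority dominates. With temperature-released VSVG in HeLa, SEC23A knockdown impairs bright cells more, and averaging understates their defect. Whether my biotin-released cargo behaves that way is open, so I need the per-cell export to check.

I'll first make sure that the detector and tag staining aren't saturated. All healthy cargo-positive cells stay in, including the brightest and any lacking surface signal. Each gets a transport score of surface divided by total fluorescence, both background-subtracted.

Next I'll draw expression bins from my distribution, before looking at guide effects, and apply them everywhere. Within each, I'll confirm similar expression and compare guides across independent repeats. A sparse top bin means scanning more wells. I'll also nudge the boundaries to see whether my conclusion holds.

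If the effect is flat across a well-sampled range and overall expression matches, I'll pool. If it changes, I'll give one result per expression range.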